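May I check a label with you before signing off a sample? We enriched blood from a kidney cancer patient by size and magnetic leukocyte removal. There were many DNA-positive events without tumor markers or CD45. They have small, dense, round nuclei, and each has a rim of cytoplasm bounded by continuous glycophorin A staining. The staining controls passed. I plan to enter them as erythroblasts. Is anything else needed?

Enter them as erythroblasts. Bare nuclei become a concern after this enrichment when DNA-positive objects lack lineage staining and someone names them by elimination. That is when concanavalin A staining helps. Your events each have cytoplasm and their own glycophorin A-positive membrane, so they are positively identified as nucleated erythroid cells, and no lectin run is needed. Some patients have many of them. Report their number per milliliter of input blood and their share of all DNA-positive, tumor-marker-negative events, then sign off as usual.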